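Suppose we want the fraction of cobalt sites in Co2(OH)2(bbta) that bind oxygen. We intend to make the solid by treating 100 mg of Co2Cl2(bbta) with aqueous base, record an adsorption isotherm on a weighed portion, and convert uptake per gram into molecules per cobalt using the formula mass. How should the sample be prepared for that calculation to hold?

The balance weighs every phase present. If a mass fraction w is a solid that adsorbs negligibly, then measured uptake = (1 − w) × framework uptake. The calculated site occupancy is too low by the same factor, so the preparation must keep w small.

Exchange with aqueous KOH can leave significant Co(OH)2 in this material, although the supporting diffraction data are sparse and outcomes vary among labs. Chlorine analysis cannot give w, because both solids lack chlorine. Framework reflections appear in a mixture too.

Therefore, exchange with ammonia, which largely avoids Co(OH)2. Soak the desolvated precursor three times for 24 hours at room temperature, filtering and using 100 mL of fresh 1 M aqueous ammonia each time. Soak in water for three days, changing it daily until it is no longer basic. Rinse with methanol, evacuate at 160 °C for 12 hours, and store under nitrogen.

Check your product by powder diffraction and chlorine analysis. Expect no Co(OH)2 reflections and almost no chlorine, and with those results calculate occupancy from the formula mass.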